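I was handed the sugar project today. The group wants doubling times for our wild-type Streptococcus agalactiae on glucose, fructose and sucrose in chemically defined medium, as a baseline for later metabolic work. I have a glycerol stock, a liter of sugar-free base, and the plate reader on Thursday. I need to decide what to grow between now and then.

Most people would begin with a couple of overnights in the defined medium. That could change my strain's genotype, because mutants of the fatty acid synthesis repressor FabT can build up within one to three such cultures and make growth look too good. Even one night is not assuredly safe.

I will therefore keep three separate cultures in Todd Hewitt until Thursday, harvest them in exponential phase, wash twice in sugar-free base, and let them adjust in the plate. Selection can happen there too, so I will sequence fabT from bulk pellets of each inoculum and endpoint.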